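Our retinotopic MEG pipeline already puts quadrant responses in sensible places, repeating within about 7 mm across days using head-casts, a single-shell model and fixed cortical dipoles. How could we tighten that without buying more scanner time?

My best bet is to improve the dipole orientations, especially if they are white surface normals, since cortical columns need not cross that boundary at right angles. Your 7 mm is already respectable, and a better fit doesn't guarantee better repeatability, so expect modest gains. I'd try these on the existing data, in order:

1. Use link vectors, which join corresponding white and pial vertices. Downsample both surfaces with the same indices, place sources on the white surface and recompute the lead fields. On a white mesh of around 30,000 vertices, skip patch-averaged or full-resolution normals, which change the directions too little to be likely to help.
2. Check coil positions across days. If seating agrees within about a millimetre, use one coregistration throughout. Otherwise, use each run's measured position.
3. Fit the rising edge of the first response, roughly 60 to 90 ms, when extrastriate areas contribute less. Keep regularisation consistent and report a centroid, since peak vertices jump between sulcal banks.
4. Fit the quadrants jointly, constrained by a Benson retinotopic template from the T1. This suits estimating V1 to V3 time courses, but it imposes location, so it can't demonstrate better localisation.

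To see where the room for improvement is, first compare odd and even trials within a day. If they also differ by nearly 7 mm, noise or an unstable inversion dominates, so prioritise steps 1 and 3. If they agree within 2 or 3 mm, start with step 2.

Keep the single-shell model, which is unlikely to be the limit. Judge changes on held-out runs and check that the quadrants remain separated, because smoothing alone can improve repeatability.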